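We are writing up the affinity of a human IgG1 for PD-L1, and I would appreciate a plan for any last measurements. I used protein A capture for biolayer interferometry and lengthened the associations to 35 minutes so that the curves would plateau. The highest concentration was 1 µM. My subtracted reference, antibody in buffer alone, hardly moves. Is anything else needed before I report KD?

Yes, repeat the series with the antibody covalently bound to amine-reactive sensors, and compare curve shapes and constants. Some antibodies shed from protein A more quickly with antigen bound. Your reference contains no complexes, so it can stay level while shedding offsets binding and creates a false plateau. To look for this directly, follow the 1 µM capture trace for up to two hours. A raw decline steeper than the reference, absent with unrelated protein or unrelated antibody, indicates release. In that case, report the covalent KD.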